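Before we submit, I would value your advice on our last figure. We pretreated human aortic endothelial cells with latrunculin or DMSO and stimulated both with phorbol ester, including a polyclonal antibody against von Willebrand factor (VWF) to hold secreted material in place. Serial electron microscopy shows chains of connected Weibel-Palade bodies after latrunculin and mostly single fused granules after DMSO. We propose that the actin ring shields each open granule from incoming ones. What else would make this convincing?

Repeat the experiment with and without antibody during stimulation before making that claim. Disrupting actin with cytochalasin E leaves granules open for minutes without increasing cumulative fusion, so neither a missing ring nor a longer lifetime is enough. The large increase appears when antibody also traps the cargo, and latrunculin may behave likewise. Your DMSO group cannot reveal this, because antibody alone adds little.

1. Prepare latrunculin and DMSO dishes, each with and without antibody, in parallel. This is the decisive step.
2. Fix the cells and label external VWF with antibody and 10 nm gold, without permeabilisation.
3. Score the fraction of fused granules clearly touching another granule in serial sections. Latrunculin minus DMSO without antibody gives the drug's own effect. Subtract that from latrunculin minus DMSO with antibody to get the interaction.
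4. Count clathrin-coated buds connected to each fused granule in at least one section, ignoring uncoated tubules. Expect buds on roughly a quarter of control granules and on most where cumulative fusion is marked. Extra buds can reflect slow scission rather than increased endocytosis.
5. Block retrieval with 25 µM Dynasore added 15 minutes beforehand and, separately, by depleting AP-2. Confirm that transferrin uptake is blocked. Both should increase cumulative fusion. Compare fractions, since AP-2 depletion raises granule number.
6. Establish the order of fusion by imaging fluorescent VWF live without antibody. Estimates will be lower because emptied granules disappear from view.

If the chains require antibody, attribute them to obstructed release. The favoured explanation is that retained cargo stalls clathrin-mediated retrieval and leaves fusion machinery in place. If they survive without antibody, this artefact is excluded, although latrunculin could itself impair release or retrieval.

The supporting evidence comes from one cell type and one stimulus, so check the baseline in your aortic cells. Contact is only a proxy for fusion, and accumulation of the machinery remains unproven.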